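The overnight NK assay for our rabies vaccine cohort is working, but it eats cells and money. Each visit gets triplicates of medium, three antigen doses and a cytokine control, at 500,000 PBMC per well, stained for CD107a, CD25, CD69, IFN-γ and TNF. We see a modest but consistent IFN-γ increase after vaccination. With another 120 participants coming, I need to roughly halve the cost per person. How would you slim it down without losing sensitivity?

Drop to one antigen dose and a single cytokine control well, keeping triplicates of medium and antigen. That takes you from 15 wells to seven, and from 7.5 to 3.5 million PBMC per visit, while leaving your main comparison intact.

Choose the dose from your existing data, looking for the most consistent rise from baseline relative to its variability. That may not be the highest dose, which can raise pre-vaccination responses too. Sticking to a dose you already use also keeps the earlier participants comparable.

I'd keep 500,000 cells per well. A modest IFN-γ signal is limited by the number of positive events, and the response depends partly on IL-2 from rare antigen-specific T cells, so thinning the cultures could reduce the response itself.

There are further savings, in the order I'd try them:

- Pool the triplicates after culture and stain them as one sample, leaving three stains per visit. Acquire the whole sample, aiming for at least 100 IFN-γ-positive NK events in the antigen condition. You lose the ability to spot a bad well, so check first that outliers have been rare.
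- Titrate the antibodies at that pooled cell number in about 50 µL. Many work well at half the recommended amount or less.
- Drop CD69 and TNF if they have added nothing to your conclusions. I'd keep CD25 as a readout of IL-2 responsiveness, and CD107a if degranulation is a planned endpoint.

Before switching, reanalyse your existing data as though you had run only the reduced design, and compare the vaccine effect and its confidence interval. Then run six to eight pre- and post-vaccination pairs both ways to check the staining changes.

If duplicates perform just as well in that reanalysis, go down to five wells. If no single dose suits everyone, use duplicates of medium and two doses plus one control, which is still seven. Whichever you choose, run all of a participant's visits on the same plate and reserve one antigen and serum lot for the remaining cohort.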